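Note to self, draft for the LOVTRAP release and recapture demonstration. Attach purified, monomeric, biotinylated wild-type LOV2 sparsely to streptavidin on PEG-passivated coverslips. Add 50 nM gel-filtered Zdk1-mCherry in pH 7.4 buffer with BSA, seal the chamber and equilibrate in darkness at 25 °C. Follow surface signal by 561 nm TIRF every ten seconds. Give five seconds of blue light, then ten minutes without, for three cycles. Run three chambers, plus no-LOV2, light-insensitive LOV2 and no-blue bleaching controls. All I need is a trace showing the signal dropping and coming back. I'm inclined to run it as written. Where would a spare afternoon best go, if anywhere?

Zdk1 binds dark LOV2 with an affinity in the tens of nanomolar and the lit state in the micromolar range. At 50 nM, a substantial fraction of sites should therefore be occupied in darkness and very few after illumination. Sparse attachment means the surface will barely deplete the solution, and the sealed chamber keeps that reservoir available for recapture.

Does the timing fit? Five seconds of reasonably bright blue light should convert most of the LOV2. The wild-type domain recovers over roughly a minute at 25 °C, so ten-second sampling should catch the dip and several points on the return. It may miss the shape of the release, but no release rate is needed. Ten minutes leaves ample time to reset.

Could the readout hide or imitate the response? The flavin absorbs essentially nothing at 561 nm, so imaging should not trigger release. Free mCherry adds background, but 50 nM is manageable for an averaged TIRF signal, and the no-LOV2 chamber measures that background along with nonspecific sticking. Bleaching is covered by the no-blue control, while exchange with solution replenishes the fluorophore. Any direct effect of blue light on mCherry would also appear with light-insensitive LOV2.

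What about the surface itself? Multivalent binding could hold Zdk1 down through a pulse, but monomeric LOV2, sparse attachment and gel-filtered Zdk1-mCherry leave little opportunity for it. Tethering could obstruct binding, particularly near the C-terminal helix that Zdk1 recognises. Nothing stated points to that, however, and the first dark image compared with the no-LOV2 control would reveal a lack of binding as quickly as any separate pilot.

An afternoon of titrating protein or calibrating light might enlarge the response, but the aim is only a visible, repeatable fall and recovery. Three cycles in three chambers, with these controls, already test that directly. Run it as written and keep the afternoon.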